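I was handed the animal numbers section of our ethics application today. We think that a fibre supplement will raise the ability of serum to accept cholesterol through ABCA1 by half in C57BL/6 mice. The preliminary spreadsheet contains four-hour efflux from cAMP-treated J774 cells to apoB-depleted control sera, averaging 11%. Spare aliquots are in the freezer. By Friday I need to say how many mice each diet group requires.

First I need to know what is rising by half. Using the whole 11% would give a 5.5-point effect and a tiny study. Even a share borrowed from human serum would be severalfold too generous. For mice I should assume that ABCA1 supplies about 1 point, plausibly 0-2, making my target 0.5 points.

That baseline is thinly supported, so I'll check it with the spare aliquots. Each goes on cells with and without cAMP, at least in triplicate, with lipid-free apoA-I to verify induction. I'll subtract the respective serum-free blanks, then take treated minus untreated per mouse, negatives included. Half the mean difference becomes my target, d, and the standard deviation across mice becomes s.

For 80% power at a two-sided 5% level, I need roughly 16 × s²/d² mice per group. If s were 0.6 and d were 0.5, that would mean about 24. Overstating d threefold would cut the estimate ninefold, so the baseline matters most. If well scatter dominates s, I'll add wells before requesting more animals.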